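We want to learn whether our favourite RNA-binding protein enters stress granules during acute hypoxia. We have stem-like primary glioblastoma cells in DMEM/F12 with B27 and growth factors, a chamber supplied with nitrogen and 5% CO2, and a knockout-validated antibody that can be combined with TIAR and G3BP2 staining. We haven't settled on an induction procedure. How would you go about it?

Antibody specificity is most people's first concern with localisation, and your knockout validation answers it.

What remains open is the liquid the cells sit in while oxygen falls. It is tempting to leave them in whatever they grow in, but nutrients can alter how cells respond to an insult, sometimes enough to erase the response.

DMEM/F12 carries roughly 0.5 mM sodium pyruvate, and pyruvate can block hypoxic granule assembly in glioblastoma cells. An antioxidant effect is plausible but unconfirmed. Your protein might stay diffuse simply because there are no granules to join, leaving you with no answer or a misleading negative.

I would therefore induce without pyruvate. Degassing the medium or buying antioxidant-free B27 won't remove it. Instead, rinse the cells an hour beforehand and give them serum-free, high-glucose DMEM containing glutamine but no pyruvate, doing the same for a normoxic set. Take off half the volume immediately before hypoxia, flush for ten minutes to get below 1% oxygen, and allow one hour in total, reflushing midway. Fix straight away, as granules disperse within 15–30 minutes in air. Then look for your protein in foci that carry both markers.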